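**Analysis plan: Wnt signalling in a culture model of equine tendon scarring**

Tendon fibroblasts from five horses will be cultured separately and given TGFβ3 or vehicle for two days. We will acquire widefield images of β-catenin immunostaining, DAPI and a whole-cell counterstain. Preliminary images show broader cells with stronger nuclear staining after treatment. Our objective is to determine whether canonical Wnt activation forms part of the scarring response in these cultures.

**Primary outcome.** Each cell will be scored as (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Nuclear staining alone is unsuitable because TGFβ can enlarge the entire β-catenin pool without driving Wnt target genes. A proportional enlargement leaves this score unchanged.

**Measurement.** DAPI will define the nucleus, and the remaining counterstained area will define cytoplasm. Secondary-only cells will supply both backgrounds. Since treated cells spread, we will repeat the calculation using a perinuclear ring.

**Comparison.** Median scores will be paired by horse and presented with both compartment intensities. APC knockdown, set against non-targeting siRNA, will establish how the score responds to real activation.

**Decision rule.** We will regard increases in both nuclear intensity and the score as evidence for activation. Stronger staining in both compartments with a steady or reduced score will be recorded as accumulation without nuclear enrichment.

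**Validation.** The approach rests on limited human cell data, and results are inconsistent across laboratories. We will therefore test whether it holds in horses by assaying AXIN2 in serum-matched cultures.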